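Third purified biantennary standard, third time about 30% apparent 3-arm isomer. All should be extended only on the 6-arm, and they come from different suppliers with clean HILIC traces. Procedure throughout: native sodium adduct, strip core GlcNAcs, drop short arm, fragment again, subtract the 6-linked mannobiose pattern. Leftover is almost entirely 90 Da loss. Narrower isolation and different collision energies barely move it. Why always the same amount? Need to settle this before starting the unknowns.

The constant 30% is almost certainly produced by your cleavage order. Three suppliers are unlikely to share the same contamination, whereas the same fragmentation route should give the same bias every time.

Mannobiose is the wrong reference for this route. A sodiated 6-linked reducing hexose normally loses 60, 90 and 120 Da at about 5:3.5:1, but this becomes about 4:6:1 when the 3-arm is cleaved last from the branching mannose. Subtracting the first pattern, scaled to the 60 Da loss, leaves about 30% of the signal, nearly all 90 Da loss, and your calculation calls it 3-linked. Narrower isolation can't fix that, and collision energy changes it little.

First confirm that you are selecting the fragment with a full reducing end, rather than the dehydrated one 18 Da lower. Then reverse the order on one standard: drop the short arm first and strip the core last. The pattern should return to about 5:3.5:1 and the leftover should largely vanish, although exact ratios may vary between traps. If it persists, check whether losses from the long arm add up to the same mass as the short arm. Permethylating one standard distinguishes such fragments by their cleavage scars, although methylation also changes fragmentation.

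To settle purity directly, run negative-ion MS2 on one standard. The D ion and its water loss report the 6-arm composition, appearing at m/z 688 and 670 for a galactosylated arm, 526 and 508 for one ending in GlcNAc, and 323 and 305 for mannose alone. A real 30% impurity should give a clear short-arm pair.

For the unknowns, assign a longer 3-arm only when the 90 Da loss is at least five times each of the others, and suspect a mixture when it falls short of that but clearly exceeds the 6-arm pattern for your route. Replace mannobiose with full-size 6-arm and 3-arm standards taken through the identical sequence, and check 25, 50 and 75% blends, because the isomers may yield the selected fragment with different efficiencies. Don't simply subtract 30 points. If the two patterns are too similar for a reliable fit, reduce the glycans and quantify by porous graphitic carbon LC with negative-ion detection.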